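In conventional whole-cell recordings from mouse and human neutrophils, the "swelling-activated" anion current grows after break-in, even in a bath 10 mOsm hypertonic to the pipette. In chloride, it reaches tens of picoamperes or more near +100 mV within five minutes. Even gluconate passes through, with about one-sixth of chloride's permeability. Practical experience is that some current persists in chloride-free solutions, where you could mistake it for a small cation current.

The current depends largely on the channel protein LRRC8A. Dialysis may activate it without swelling, although modest swelling after break-in could instead be the trigger. The following advice holds either way.

To isolate small cation currents, use amphotericin perforated patch, in which the anion current stays essentially absent. You lose pipette delivery of chelators and messengers, and the cells' NADPH oxidase often activates spontaneously, adding its own depolarising current.

If you need conventional recording, replace bath chloride and most pipette chloride with gluconate. Keep pipette ionic strength normal (154 mM), since cutting it to one-third roughly quadruples the current. Neither step abolishes the current, so add the blocker NPPB to the bath at 100 µM. This dose inhibits the current in chloride, but using NPPB in gluconate rests on practical experience rather than a controlled comparison. Confirm that it spares your cation current.

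Before omitting NPPB from conventional recordings, record several cells in your gluconate solutions, replacing permeant cations with impermeant NMDG at unchanged osmolarity and ionic strength. Suppress proton current with 100 µM free zinc, allowing for binding by gluconate. Follow your test voltages from break-in for the full recording time. If current growth stays negligible beside your expected signal, skip NPPB. Otherwise, compare NPPB with vehicle. Keep it if it removes the added current; if not, use perforated patch. This detects contamination without identifying its cause.

The effect is established in neutrophils dialysed with ATP-containing solutions. Do not assume that other cell types, ATP-free pipettes, strongly hypertonic baths or substitutes such as aspartate or methanesulfonate avoid it. Run the same check in those conditions.

Chloride replacement on both sides is enough for large cation currents, which dwarf the remainder. You can also skip the blocker in perforated patch without osmotic swelling, or when measurements finish within seconds of break-in. For small cation currents recorded over minutes, choose perforated patch, or use gluconate with NPPB when you need to dialyse the cell.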